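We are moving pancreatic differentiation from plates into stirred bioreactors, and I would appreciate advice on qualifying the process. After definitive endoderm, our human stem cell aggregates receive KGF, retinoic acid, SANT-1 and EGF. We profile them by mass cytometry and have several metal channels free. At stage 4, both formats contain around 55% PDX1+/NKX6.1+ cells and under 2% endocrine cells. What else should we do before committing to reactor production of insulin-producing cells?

Give one free channel to CDX2. Your factors leave BMP signaling unblocked, which can allow intestinal identity to coexist with PDX1 and NKX6.1 in a single cell. Two formats with matching progenitor percentages and equally sparse endocrine cells may therefore differ enormously in later output.

Run both formats with a definitive endoderm negative control. Gate intact singlets, then PDX1+/NKX6.1+ events, and report CDX2-positive events as a percentage of that gate. Using the entire sample could penalize a good reactor whose CDX2 lies mainly outside the progenitors. There is no accepted pass mark, so relate your values to eventual yield.

Where co-expression is high, trial a small vessel with 50 ng/mL Noggin maintained over stages 2–4. Look for reduced CDX2 with preserved double-positivity. Treat this as provisional, since its benefit may vary with line and format.

Finally, give the plates and each reactor condition the same endocrine induction, and qualify the process on C-peptide+/NKX6.1+ production. Keep this step even if CDX2 disappears. Brief early LDN193189 also lowers that marker, yet lacks the endocrine payoff of prolonged Noggin.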